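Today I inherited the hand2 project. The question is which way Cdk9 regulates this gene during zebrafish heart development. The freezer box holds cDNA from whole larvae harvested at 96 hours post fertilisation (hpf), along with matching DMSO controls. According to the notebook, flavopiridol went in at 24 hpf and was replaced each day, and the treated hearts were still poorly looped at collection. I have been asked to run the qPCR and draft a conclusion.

Above all, I need new samples from the first hours of treatment, with RNA and protein taken together. I will dose a fresh clutch at 24 hpf and collect both groups at 26, 30, 48, 72 and 96 hpf, then repeat with independent clutches.

The box cannot answer the question because it tells me nothing about kinase activity. Larvae on this schedule can regain polymerase II Ser2 phosphorylation by the last day, while building up Cdk9 and turning an early gata4 deficit into an excess. If hand2 behaves similarly, I would write the conclusion backwards. The unlooped hearts could simply reflect earlier damage.

Next come the blots. At each age I want phospho-Ser2, Cdk9 and a loading control, plus total polymerase II if our antibody recognises the fish protein. Without it, I must admit that a weaker band might mean less polymerase.

I will normalise phospho-Ser2 and divide each treated value by its sibling control. If the quotient dips and then approaches one, I will suspect adaptation. More Cdk9 would fit, but unchanged Cdk9 would not exclude it.

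My answer for hand2 will come from the first collection where the quotient is convincingly under one. Any subsequent flip gets marked as possible rebound, whatever the blot shows. After all, MCL1 mRNA can return within a day in human cancer cells given other CDK inhibitors, with phospho-Ser2 still down.

Finally, I need a genetic check, because flavopiridol is not specific. I will blot the knockdown too, since a morpholino can remove most of the message and little of the protein.

The recovery evidence is only semi-quantitative and comes from whole animals, so I cannot assume it holds for hearts without testing them. If the draft is due first, I will describe a prolonged-exposure response and state that restored activity and compensation are both possible.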